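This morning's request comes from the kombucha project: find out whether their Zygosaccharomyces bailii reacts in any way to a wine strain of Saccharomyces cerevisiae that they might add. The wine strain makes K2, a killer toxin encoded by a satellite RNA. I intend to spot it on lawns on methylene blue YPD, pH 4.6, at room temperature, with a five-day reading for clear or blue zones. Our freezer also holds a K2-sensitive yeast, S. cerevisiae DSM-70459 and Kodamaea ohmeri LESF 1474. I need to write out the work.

"In any way" asks more than clear and blue zones can tell me. On this medium, DSM-70459, which makes the toxin Klus, causes a late white halo on LESF 1474. The halo is enriched in elongated cells, yet there is no clearing, staining or detectable drop in viability. I can't assume Z. bailii behaves like that towards K2, but if it did, my five-day reading would give a false "no response." Keeping plates costs almost nothing.

First, I'll set up replicate test plates and, on the same day, DSM-70459 on LESF 1474 as a positive control.

Second, I'll score clearing and staining on day five and return everything to incubation. This is the step that matters most. White rings get a separate score, and I won't stop before the control halo is plain. If my lawns have neither zones nor rings then, the entry is "no killing or halo by day N; cell shape not assessed."

Third, if there is a ring, I'll sample it and distant lawn from each replicate and count elongated and normal cells in a counting chamber. A higher elongated share in the ring separates a shape change from heavy growth.

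Fourth, I'll measure survival, because a halo can come with or without killing. Both samples go to 1,000 cells/mL, I spread 100 µL of each on YPD, and I compare colony counts after three days.

Fifth, I'll make a toxin-free derivative of the wine strain. Growth on YPD with 5.0 µM cycloheximide cures the Klus producer, so that is my first attempt here. I'll accept a derivative only when its satellite RNA is gone and it no longer kills the sensitive yeast.

Last, I'll spot parent and derivative side by side on fresh lawns and wait just as long. If both make rings, I won't attribute the effect to K2. If only the parent does, I'll report a satellite-dependent response.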